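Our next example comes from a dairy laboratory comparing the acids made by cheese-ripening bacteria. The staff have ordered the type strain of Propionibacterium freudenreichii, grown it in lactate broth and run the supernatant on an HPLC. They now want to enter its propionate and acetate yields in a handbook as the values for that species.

Each peak arises from enzymes working in one particular strain, so that strain's mutations enter the handbook too. Type status, which anchors a name, offers no protection. The Gardnerella vaginalis type strain, ATCC 14018, carries a premature stop in pyruvate formate-lyase and releases no detectable formate, although UPII 315-A and related species secrete this food for neighboring anaerobes. Our dairy staff should therefore compare their strain's propionate and acetate genes with those of other isolates, look for broken reading frames and confirm secretion against uninoculated broth. Type status only breaks ties between working strains.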